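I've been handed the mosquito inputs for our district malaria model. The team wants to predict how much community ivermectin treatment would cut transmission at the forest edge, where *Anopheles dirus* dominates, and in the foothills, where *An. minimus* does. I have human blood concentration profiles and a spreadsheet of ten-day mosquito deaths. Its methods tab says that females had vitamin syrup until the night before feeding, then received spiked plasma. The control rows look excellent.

My model will apply these curves to bites on people, so I need curves measured in blood. Plasma would make the drug look too weak against *An. dirus* and too strong against *An. minimus*. I would undersell treatment in the forest and oversell it in the foothills. Those excellent controls contain no drug, so they can't reassure me.

Could I calibrate one species and rescale both? No, because even the sign differs, and nobody knows why.

The syrup adds to the forest error, since that schedule can push the *An. dirus* LC50 up by roughly two-thirds.

I'll request new feeds in fresh whole blood for both colonies. Adults will get 5% multivitamin syrup plus 5% sucrose for their first 48 hours, and 10% sucrose thereafter, with 16–20 hours on water before feeding. The survival gain isn't firmly established, so I want sucrose-only siblings tested too.

For each species I'll fit mortality = b + (1 − b) × C^h / (LC50^h + C^h), with blood concentration C, baseline b and slope h. Those curves go into the model.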